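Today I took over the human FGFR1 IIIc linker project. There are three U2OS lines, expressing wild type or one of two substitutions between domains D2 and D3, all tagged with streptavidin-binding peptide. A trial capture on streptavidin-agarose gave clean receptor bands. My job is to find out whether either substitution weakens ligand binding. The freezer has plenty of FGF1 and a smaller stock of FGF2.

I will use the FGF2, and put it on empty beads as well as receptor beads. My instinct was that the less basic FGF1 would be cleaner, but it can cling to streptavidin-agarose without any receptor present. If that background matched the specific wild-type signal, a dead mutant would seem half active.

After capturing and washing the receptors, I need 5 µg FGF2 per tube for an hour at 4°C, with no added heparin. Three lines and an equal volume of empty resin come to 20 µg per run. I will wash with lysis buffer containing 0.3% Nonidet P-40, follow with PBS, elute in Laemmli buffer and probe for both proteins.

This recipe has little validation behind it, so the empty lane decides whether I proceed. Unless it is far weaker than wild type, I must adjust bead volume and wash number. Then I can subtract it from each ligand band and divide by the receptor band. If the mutants look normal, I will lower the dose, since saturation could conceal weaker affinity.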